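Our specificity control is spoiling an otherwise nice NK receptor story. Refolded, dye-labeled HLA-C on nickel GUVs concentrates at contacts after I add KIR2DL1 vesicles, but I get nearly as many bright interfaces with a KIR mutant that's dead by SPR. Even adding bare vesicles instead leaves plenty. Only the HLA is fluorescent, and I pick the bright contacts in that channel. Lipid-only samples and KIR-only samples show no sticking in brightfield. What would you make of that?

I suspect many of those bright interfaces are between two HLA-C vesicles. Refolded, dye-labeled class I MHC can make nickel vesicles adhere and concentrate at their contacts without any receptor, probably because membranes align the molecules and let weak interactions cooperate. That would explain why it hardly matters what you add, and neither your lipid-only nor your KIR-only control tests it. Picking contacts in the HLA channel also favors these pairs, so real KIR binding may be hidden among them.

Image HLA vesicles alone at the same density for each preparation, and check your existing images for fluorescent rims on both partners. I'd consider three explanations:

1. HLA-C is sticking to itself, giving flat, persistent contacts above twice the single-rim intensity. Whether such sticking is native or reflects peptide loss, aggregation or labeling is uncertain. To check, repurify the monomer by size exclusion, keep about 10 µM peptide present, and compare mostly unlabeled protein, using one hydrophilic dye or fewer per molecule. Coat dilute vesicles with less protein and 0.1% BSA.
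2. Some contacts are simple overlaps. Two coated membranes give twice the rim signal without binding, and these vesicles stay round and drift apart. Divide interface intensity by the sum of both free rims, after background subtraction, so that no enrichment reads as 1.
3. HLA is transferring to or bridging onto the other vesicles through free nickel sites. Suspect this if bare vesicles gain fluorescence, or stick only when they contain nickel lipid. Wash out unbound HLA, use a His10 tag, and fill spare sites with a His-tagged protein that doesn't self-bind, such as CD58.

For the next run, put a far-red lipid dye, at about 0.1 mol%, in the partner vesicles. Compare wild-type KIR, mutant and bare vesicles using one HLA preparation and matched KIR loading. A three- to fivefold excess of partner vesicles will reduce HLA self-pairing. Select mixed pairs without looking at interface brightness, then report both the fraction that adhere and their enrichment. Score pairs of HLA vesicles separately.

If only wild-type KIR enriches HLA in the mixed pairs, your story stands, though the current counts can't support it yet. Self-binding alone is no reason to discard the batch. If it remains troublesome, put HLA on a supported bilayer and let KIR vesicles settle onto it.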